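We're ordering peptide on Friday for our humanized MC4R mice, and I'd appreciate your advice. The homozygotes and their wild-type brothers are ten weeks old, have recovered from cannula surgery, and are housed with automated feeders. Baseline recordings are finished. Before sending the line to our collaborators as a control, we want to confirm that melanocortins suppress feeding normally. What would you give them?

Most people would reach for a nanomole of melanotan II or α-MSH, but either can make an insensitive receptor look normal. Even 200 pmol α-MSH can conceal the defect.

Order α-MSH and pilot it in the wild-type brothers to locate the lowest dependable dose. Expect around 40 pmol, though that estimate is thinly supported. Give both genotypes vehicle, that amount, and fivefold more as a positive control. Test the genotype-by-dose interaction on intake relative to baseline. Weaker suppression at only the smaller dose indicates reduced sensitivity.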